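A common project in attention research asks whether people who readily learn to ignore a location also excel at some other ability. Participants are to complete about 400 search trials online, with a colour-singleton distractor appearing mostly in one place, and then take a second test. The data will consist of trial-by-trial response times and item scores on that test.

Begin with reliability, because a strong group effect in this task conceals poor individual measurement. Suppression, S, is rare-location minus frequent-location response time, and it loses about two thirds of its split-half reliability when bivariate outliers are removed. Correlating it straight away with the ability, Y, risks an empty null or a result carried by a few participants.

1. Include distractor-absent trials, and define capture, C, as rare-location minus absent response time.
2. For S, C and Y, average the split-half correlation over 5,000 random splits, applying the correction 2r/(1+r).
3. Identify outliers by fitting the minimum covariance determinant to odd-trial and even-trial scores. Give reliabilities both with and without them, since extreme scores can be genuine.
4. Calculate the ceiling on the expected correlation, √(reliability of S × reliability of Y).

Where the ceiling is too low to detect, improve the measure before going further. Where reliability is adequate, compute S and C from disjoint halves of the rare-location trials, since on shared trials they share noise and correlate around .6. Then report rSY beside the partial correlation, (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].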